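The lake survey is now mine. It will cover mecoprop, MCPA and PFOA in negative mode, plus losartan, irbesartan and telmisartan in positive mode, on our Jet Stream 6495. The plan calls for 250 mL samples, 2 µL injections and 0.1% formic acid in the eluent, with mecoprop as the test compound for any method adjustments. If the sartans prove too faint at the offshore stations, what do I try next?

I notice that one compound is standing in for chemically different ones. That only works if they all react alike to a change, and in electrospray an additive that hardly touches one group can transform the response of another.

So if I screened eluents using mecoprop, I'd learn little about the drugs. Phenoxy and perfluorinated acids vary by just 20–40% between formic acid and ammonium fluoride. I'd decide the eluent hardly mattered and start concentrating liters of lake water, while still giving up perhaps nine tenths of the sartan signal.

What I couldn't deduce from mecoprop is that 1 mM ammonium fluoride lifts [M+H]+ about tenfold for most sartans on this source. There's no established mechanism and little independent confirmation, so I want a number for each of mine.

My next move, then, is to inject all six at 5 ng/mL, low enough that saturation won't mask the rise. I'll run replicates with each additive, flush thoroughly at the changeover, and acquire broadly to catch shifted peaks. If the sartans' mean areas and qualifier signal-to-noise improve as expected, the whole panel moves to 1 mM fluoride.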